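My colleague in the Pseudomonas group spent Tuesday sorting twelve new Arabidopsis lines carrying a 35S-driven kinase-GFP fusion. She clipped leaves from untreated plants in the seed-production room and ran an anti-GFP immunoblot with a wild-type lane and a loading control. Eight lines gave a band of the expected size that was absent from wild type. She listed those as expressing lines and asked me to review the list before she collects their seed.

Output from 35S can sink, stay put or rise within a day in Pseudomonas-infiltrated leaves, with unexplained disagreement among labs. Infection can also induce the native gene enough to cancel a transcript advantage. Anyone interpreting an infection phenotype should therefore check their own lines against infected wild type, in the tissue and at the times scored.

Her leaves were untreated, however, and she only wants to know which lines express the fusion. Her baseline blot answers that and has suitable controls. I approved the list, and she can collect seed from all eight.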